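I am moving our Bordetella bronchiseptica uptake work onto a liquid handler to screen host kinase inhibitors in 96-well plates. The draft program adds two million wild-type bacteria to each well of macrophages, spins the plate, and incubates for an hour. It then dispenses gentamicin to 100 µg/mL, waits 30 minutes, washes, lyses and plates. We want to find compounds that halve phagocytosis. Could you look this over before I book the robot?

Establish the antibiotic dose before booking. Uptake may be only a few hundred bacteria per well, while even 99.9% killing would leave 2,000 alive outside. Your washer cannot remove those that adhere, so a good inhibitor could look inactive.

Have the robot dispense the full inoculum into wells containing assay medium alone, followed by gentamicin at 0.25, 0.5, 1 and 2 mg/mL. After 30 minutes at 37 °C, transfer the samples to tubes, wash away the drug and plate everything. Adopt the lowest dose that repeatedly gives no colonies. Plan for about 1 mg/mL, although that figure has limited support and your titration decides.

Delete the spin from the infection program. Forced contact speeds macrophage damage, which lets gentamicin reach engulfed bacteria. Use about 100 bacteria per cell for an hour, and sample the medium for lactate dehydrogenase before lysis. If release exceeds that of uninfected wells, shorten the infection.

Finally, wash, lyse in 0.5% Triton X-100 and plate. Verify hits with staining that separates surface from internal bacteria.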